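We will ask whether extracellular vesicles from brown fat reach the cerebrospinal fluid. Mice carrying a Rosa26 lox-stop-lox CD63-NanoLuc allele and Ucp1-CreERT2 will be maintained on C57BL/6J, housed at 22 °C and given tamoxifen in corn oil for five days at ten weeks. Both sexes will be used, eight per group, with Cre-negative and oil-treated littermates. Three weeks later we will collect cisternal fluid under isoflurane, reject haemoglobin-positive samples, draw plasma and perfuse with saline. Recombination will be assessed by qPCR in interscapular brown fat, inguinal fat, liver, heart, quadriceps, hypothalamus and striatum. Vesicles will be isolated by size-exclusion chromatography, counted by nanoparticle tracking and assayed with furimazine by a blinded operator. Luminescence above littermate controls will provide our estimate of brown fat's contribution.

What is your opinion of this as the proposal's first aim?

NanoLuc in cisternal fluid identifies a cell that has recombined the reporter, without revealing where that cell lives. The intended route is long: vesicles must leave brown fat, survive dilution and rapid clearance in blood, and cross a barrier into the fluid. Only a tiny fraction is likely to arrive, so even a small source inside the brain could dominate.

Several alternative routes are reasonably controlled. Blood introduced during puncture is addressed by rejecting haemoglobin-positive samples. Cleaved, soluble NanoLuc should largely separate from vesicles during size-exclusion chromatography. Cre-negative mice reveal reporter leak and substrate background, while oil-treated mice reveal recombination without tamoxifen. Beige adipocytes may contribute at 22 °C, but inguinal fat is included in the survey.

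The unresolved source is the choroid plexus. Ucp1 drivers cannot be assumed to be confined to fat, and activity in this epithelium is a credible risk. It produces most cerebrospinal fluid, sheds vesicles directly into it, and is readily reached by tamoxifen. Even brief Cre expression there would switch on the Rosa26 reporter permanently. The resulting signal would depend on both Cre and tamoxifen, elute with vesicles and occur in blood-free samples, so it would pass every planned control.

Hypothalamus and striatum do not stand in for this tissue. Their dissection largely leaves the plexus behind, and a few recombined ventricular cells would be diluted in bulk qPCR. Plasma luminescence would show that labelled vesicles circulate, but not that they supplied the cisternal signal.

The aim is worth pursuing with two changes. First, examine isolated choroid plexus and the ventricular lining for recombination and reporter expression before committing the main cohort. Second, if either is positive, induce the reporter by local delivery of adipocyte-restricted Cre into interscapular fat, with those brain tissues confirmed negative. Whether this particular line recombines there is uncertain, but confidence is high that, without checking, excess luminescence risks being credited to brown fat when it was produced inside the ventricles.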